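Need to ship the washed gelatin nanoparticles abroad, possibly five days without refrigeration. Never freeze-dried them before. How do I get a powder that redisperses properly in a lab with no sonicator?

Freeze-dry them with trehalose, which keeps the particles apart so they can redisperse by hand. I'm assuming they are crosslinked, since otherwise they may dissolve on rehydration.

1. Suspend them at about 2 to 5 mg/mL in water with 5% w/v trehalose. Sucrose also works but tolerates heat and moisture less well. Avoid PBS, which shifts pH on freezing.
2. Fill glass vials no more than 1 cm deep and freeze at −80 °C for at least three hours.
3. Dry at about 0.1 mbar or below for 24 to 48 hours. With shelf control, start near −35 °C and, once the ice has gone, finish with six hours at 20 °C.
4. Seal immediately and pack in a foil pouch with desiccant.
5. Tell the recipient to add the original volume of water, wait ten minutes, then swirl or pipette gently.

Trial 5% and 10% trehalose first, hold sealed vials at 40 °C for a week, and redisperse without sonication. Aim for a size within about 10 to 20% of the original, with similar PDI. Include a sample that is only frozen and thawed: if it aggregates, add sugar or dilute the particles, whereas a collapsed cake calls for colder, longer drying.

Put some liquid suspension through the same heat test. Well-crosslinked, cleanly handled gelatin particles may travel fine without drying.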